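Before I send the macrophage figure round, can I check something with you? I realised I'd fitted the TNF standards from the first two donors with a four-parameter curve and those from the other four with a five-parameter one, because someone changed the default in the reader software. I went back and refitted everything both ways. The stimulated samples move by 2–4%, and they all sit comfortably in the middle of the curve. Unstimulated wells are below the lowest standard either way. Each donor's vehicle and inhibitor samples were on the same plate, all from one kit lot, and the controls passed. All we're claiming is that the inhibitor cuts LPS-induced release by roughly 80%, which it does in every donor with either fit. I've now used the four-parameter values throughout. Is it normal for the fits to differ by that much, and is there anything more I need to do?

Yes, a 2–4% difference is entirely normal, and the figure is fine to send. The five-parameter model adds a term for asymmetry, so it takes a slightly different path through the same standards. A shift that small is within ordinary ELISA variation, and with each donor's pair on one plate, it has very little effect on percentage inhibition. Refitting everything both ways was the right check, and your conclusion holds in every donor.

No further experiments or analysis are needed. State in the methods that concentrations came from a four-parameter logistic fit, and show the unstimulated wells as below the quantification limit rather than as zero or extrapolated values. For next time, save a named protocol in the reader software with the fit specified, so that a changed default won't affect you.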